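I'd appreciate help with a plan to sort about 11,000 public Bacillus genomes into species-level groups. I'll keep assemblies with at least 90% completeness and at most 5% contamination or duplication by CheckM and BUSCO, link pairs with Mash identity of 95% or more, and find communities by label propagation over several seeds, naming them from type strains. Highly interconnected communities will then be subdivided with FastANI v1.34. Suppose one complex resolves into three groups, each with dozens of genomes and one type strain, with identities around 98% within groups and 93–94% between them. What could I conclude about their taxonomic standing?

Your two identity measures respond to somewhat different things. Mash counts shared k-mers, so gene content and sketch sampling affect it alongside substitutions, and it can link genomes lying slightly below 95%. That would explain why these groups first fell into one community. FastANI estimates identity across fragments that map between genomes, so it more closely reflects divergence in their shared sequence.

Could its approximations create the split? For reasonably complete genomes in this range, FastANI usually differs from alignment-based ANI by roughly a few tenths of a percentage point. It would need a consistent underestimate of one to two points to bring your between-group values even to 95%, and four to five to erase the gap. If this were one cohesive species, you would expect between-group values above about 95–96%, or a continuum, rather than three tight, separated blocks.

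Assembly quality could also affect the signal, but missing sequence mainly reduces the fraction mapped, while a few percent contamination perturbs individual genomes. Neither plausibly sorts dozens of assemblies into each of three groups with 98% internal identity.

You could therefore conclude that the complex contains three distinct genomic species under the conventional 95–96% ANI criterion. Each takes the name attached to its type strain, and members at about 98% to that strain can be assigned to it, whatever their deposited labels. If the three types represent validly published species, your result supports keeping them separate. If any is currently treated as a subspecies or synonym of another, it supports elevation or reinstatement, which would need a formal proposal. Report the identity ranges and mapped fractions, and add a core-genome tree and digital DNA–DNA hybridisation if you propose such a change.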